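Counting integrated HIV copies in T cells is meant to show how well a drug blocks integration. Late counts can hide the benefit of a drug that also silences the virus, probably because untreated cells expressing viral genes are outgrown, while silent copies persist.

Counts of gene-edited cells also drift. After transfection with polyethylenimine, the edited fraction can fall, probably because those cells absorbed the most toxic reagent. In both cases, growth appears to thin out the burdened cells being counted.

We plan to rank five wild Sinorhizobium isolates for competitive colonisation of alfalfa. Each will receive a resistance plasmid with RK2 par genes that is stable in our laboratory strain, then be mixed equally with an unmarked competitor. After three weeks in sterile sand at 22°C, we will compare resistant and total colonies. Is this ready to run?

| Case | What is counted | Who may gain |
|---|---|---|
| HIV | Integrated copies | Cells without active virus |
| Editing | Edited cells | Lightly dosed cells |
| Alfalfa | Resistant colonies | Plasmid-free descendants |

The last row adds a complication: these descendants still belong to the strain under test. Missing them would rank a good coloniser too low.

Some wild Rhizobium isolates readily lose par-stabilised plasmids, whatever their stability in a reference strain. For these Sinorhizobium isolates that is a suspicion, to be checked first. Grow each without antibiotic for about 20 generations, and separately alone on alfalfa for three weeks. Plate nonselectively and patch at least 100 colonies onto antibiotic. If retention on roots is nearly complete, proceed. If not, identify sensitive colonies from the mixtures by genomic fingerprinting before ranking.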